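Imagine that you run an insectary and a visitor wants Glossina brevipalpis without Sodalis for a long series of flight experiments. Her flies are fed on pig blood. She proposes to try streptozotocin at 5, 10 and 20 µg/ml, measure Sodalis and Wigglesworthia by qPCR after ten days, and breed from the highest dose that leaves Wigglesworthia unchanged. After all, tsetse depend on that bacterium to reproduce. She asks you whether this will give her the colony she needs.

A fly needs working ovaries as well as its symbiont, and her assay sees only the symbiont. In Glossina morsitans morsitans, doses spanning 2.5–20 µg/ml shrivel the ovaries with no fall in Wigglesworthia. Each mother delivers one larva at most. All three of our visitor's doses could pass her test and still leave her short of founders.

What works in that species is just 0.5 µg/ml, supplied at every meal from emergence onward. The mothers stay fecund, and offspring emerge free of Sodalis. Can she simply borrow that number? It comes from one colony on horse blood, so she must check it.

Have her bracket it closely, say with 0.25, 0.5 and 0.75 µg/ml, beside untreated flies. She should record larvae per surviving female through at least the second cycle, because that is where sterility shows. She should save every pupa, test the offspring for Sodalis by qPCR and microaerophilic culture, and confirm that their other symbionts remain. Then she picks the smallest dose that clears the young while their mothers go on breeding.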